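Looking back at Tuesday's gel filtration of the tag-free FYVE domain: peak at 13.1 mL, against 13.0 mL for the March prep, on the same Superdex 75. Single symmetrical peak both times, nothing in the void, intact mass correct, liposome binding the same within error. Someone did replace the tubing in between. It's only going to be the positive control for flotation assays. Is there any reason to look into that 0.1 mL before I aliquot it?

No, go ahead and aliquot it. A 0.1 mL shift is within ordinary run-to-run variation, and new tubing could easily account for it. The symmetrical peak, correct mass and unchanged liposome binding cover everything you need from a flotation control. Snap-freeze single-use aliquots and store them at -80°C.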